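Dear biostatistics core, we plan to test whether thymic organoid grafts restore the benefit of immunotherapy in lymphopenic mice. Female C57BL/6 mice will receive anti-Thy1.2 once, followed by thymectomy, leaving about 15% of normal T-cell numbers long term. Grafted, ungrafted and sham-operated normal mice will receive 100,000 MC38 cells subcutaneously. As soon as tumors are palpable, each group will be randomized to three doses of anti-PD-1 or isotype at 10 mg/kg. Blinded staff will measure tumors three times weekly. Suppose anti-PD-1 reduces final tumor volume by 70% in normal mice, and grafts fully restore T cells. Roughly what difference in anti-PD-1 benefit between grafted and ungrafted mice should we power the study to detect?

We can put the grafted mice at about a 70% reduction, given full restoration, so everything turns on the ungrafted group. It is tempting to scale benefit with T-cell number, giving them about a 10% reduction and us a 60-point gap. That assumes T-cell supply limits the response proportionally, and we have good reasons to doubt it.

A single depletion followed by thymectomy leaves fewer T cells, but the survivors are mature and able to divide. Fifteen percent still means millions of cells, and lymphopenia favors their proliferation and a memory-like state that responds readily. MC38 is immunogenic, and we are giving a full dose of anti-PD-1 when tumors are barely palpable. A modest number of reactive clones could expand enough to control that burden, with no need for new thymic output over those few weeks, although results on such responses differ between laboratories.

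What could widen the gap? Lost repertoire might leave some mice without useful clones, although MC38 offers several antigens, so we would expect a partial loss of response. Lingering anti-Thy1.2 could hit expanding cells, but it should have largely cleared during the weeks needed for graft reconstitution. Tumors may also grow faster in ungrafted mice, but each group has its own isotype control, so that alone does not reduce proportional benefit. Randomization and blinding take care of the obvious measurement biases.

If ungrafted mice achieve a 60% reduction, we are comparing treated-to-control ratios of 0.40 and 0.30, an interaction of 0.29 in log volume. Assuming a log-scale standard deviation of 0.6, 80% power at a two-sided 5% level takes about 140 mice in each of those four arms. Ten per arm would detect only a near-complete loss of benefit.

We should plan on a difference of roughly 10 percentage points, about 70% reduction with grafts versus 60% without. That means around 140 mice per arm, so we would not run this as a conventionally sized rescue study. We are fairly confident that ungrafted mice will keep most of the benefit, but the exact gap is a judgment and could be zero.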